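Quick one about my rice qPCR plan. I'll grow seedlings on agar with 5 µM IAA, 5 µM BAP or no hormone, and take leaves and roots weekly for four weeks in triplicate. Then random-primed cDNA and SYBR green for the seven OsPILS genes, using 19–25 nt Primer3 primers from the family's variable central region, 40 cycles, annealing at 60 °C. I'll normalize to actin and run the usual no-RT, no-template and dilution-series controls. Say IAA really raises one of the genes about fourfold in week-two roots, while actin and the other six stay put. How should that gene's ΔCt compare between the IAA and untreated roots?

With ΔCt defined as the gene's Ct minus actin's Ct, more transcript means an earlier crossing and a smaller ΔCt. Each doubling is worth one cycle at full efficiency, and since actin stays put, the normalization only removes differences in input.

The main thing that could distort this is a primer pair also amplifying another OsPILS member, because SYBR green reports any double-stranded product. An unchanged relative would dilute the induction. If it supplied half of the untreated signal, for example, a true fourfold rise would read as 2.5-fold, or about 1.3 cycles. That would require both primers to work well on the relative, though, and you are placing 19–25 nt primers in the variable region and annealing at 60 °C. Substantial cross-amplification is unlikely under those conditions, and even a 5% contribution would cost only about 0.05 cycles. An alignment of the primers against the closest paralogues and a melt curve are enough as routine confirmation.

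Imperfect efficiency could also change the size of the shift, but only slightly. At 90% efficiency, a fourfold rise corresponds to about 2.2 cycles, and your dilution series will give you the correction.

You should expect that gene's ΔCt to be about 2 cycles lower in IAA-treated week-two roots than in untreated week-two roots. If the untreated ΔCt were 8, for instance, the treated value would be about 6. That gives a ΔΔCt of about −2 and a relative expression of about fourfold, while the other six genes should have ΔΔCt values near zero. Your plan should show this as it stands.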